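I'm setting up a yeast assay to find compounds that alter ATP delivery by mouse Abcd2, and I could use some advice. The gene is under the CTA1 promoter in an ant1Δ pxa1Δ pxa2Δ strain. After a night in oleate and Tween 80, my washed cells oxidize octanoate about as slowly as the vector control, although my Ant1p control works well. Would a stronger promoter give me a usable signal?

Change the medium before recloning. Grow Abcd2 and vector cells overnight at 28°C on 2% ethanol, dropping both oleate and Tween 80, then repeat your assay. They will still oxidize enough octanoate.

Both additives feed the oleoyl-CoA pool, which seems to compete with ATP at human ABCD2, and washing does not rescue the signal. Ant1p carries no acyl-CoA, so its success cannot vouch for your medium. The evidence is indirect and concerns the human protein, so check that adding oleate to a parallel culture reduces any gain over vector.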